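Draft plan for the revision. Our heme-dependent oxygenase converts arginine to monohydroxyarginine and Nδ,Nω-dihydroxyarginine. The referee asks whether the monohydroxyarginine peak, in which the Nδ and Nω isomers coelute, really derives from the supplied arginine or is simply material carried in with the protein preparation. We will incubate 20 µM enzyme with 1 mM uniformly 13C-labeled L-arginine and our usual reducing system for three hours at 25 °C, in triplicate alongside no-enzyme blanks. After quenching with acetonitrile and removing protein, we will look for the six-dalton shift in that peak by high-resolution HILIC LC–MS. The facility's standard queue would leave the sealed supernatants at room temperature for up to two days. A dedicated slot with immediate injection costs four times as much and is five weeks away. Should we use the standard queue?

The referee is asking where the carbon came from, so what matters is whether two days of waiting could change the isotope pattern or erase the peak. The six labeled carbons will not exchange with solvent, and unlabeled material carried in with the protein cannot acquire them in the vial. Labeled and unlabeled molecules of each isomer should also decay at essentially the same rate, so partial loss would cost signal without changing the conclusion.

Complete loss would matter. Hydroxyguanidines can oxidize, and leftover reductant with traces of heme or iron could encourage that. However, you are quenching with acetonitrile and removing the protein, which takes away the main catalyst, and nothing you describe suggests that the monohydroxy peak is fleeting or barely detectable. I would be more worried about quantifying dihydroxyarginine, which is plausibly more fragile, but this experiment does not need it to survive.

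Could storage create a misleading labeled peak? If some dihydroxyarginine reverted to a monohydroxy form, its label would still have come from the supplied arginine. Nonenzymatic oxidation of the abundant substrate could give a product of the same mass, but your no-enzyme blanks will wait in the same queue and test for that. Meanwhile, any surviving carried-in material will appear separately at the unlabeled mass.

Coelution does prevent you from assigning the label to each isomer individually, but the referee asked about the peak, and immediate injection would not separate them anyway. Nor is there a realistic ambiguity in the mass, since natural isotope abundance cannot produce a substantial signal 6.020 daltons higher in a molecule this small.

The dedicated slot would mainly buy more faithful product ratios, which you do not need, at four times the price and five weeks' delay. Use the standard queue. I am fairly confident it will settle the point. Freeze a portion of each supernatant at −80 °C, so that an unexpectedly weak peak costs only another injection.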